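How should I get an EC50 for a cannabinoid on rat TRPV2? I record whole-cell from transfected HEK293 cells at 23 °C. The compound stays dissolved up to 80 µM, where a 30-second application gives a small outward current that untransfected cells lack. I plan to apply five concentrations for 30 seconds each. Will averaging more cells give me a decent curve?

Averaging will reduce noise, but short applications of such a weak agonist will probably miss steady state and distort the fit. You need both larger and faster responses. Prior heat activation enlarges them, yet at room temperature they can keep climbing for minutes. Warmth alone leaves them small, so combine the two.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside, and take one cell per coverslip.
2. At −70 mV, without agonist, heat once to about 60 °C at 5 °C/s. Look for steep inward activation near 55 °C.
3. Cool to 42 °C and stay there. Holding at 0 mV, ramp from −100 to +100 mV every second and record a baseline.
4. Apply 10, 20, 40, 60 and 80 µM, letting each response level off.

Subtract the warm baseline and fit I = Imax/[1 + (EC50/c)^h] separately at −100 and +100 mV, with concentration c and Hill coefficient h. Heat vehicle and untransfected controls identically. Report an apparent EC50 for these conditions, or leave it unresolved if the curve still climbs steeply at 80 µM.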